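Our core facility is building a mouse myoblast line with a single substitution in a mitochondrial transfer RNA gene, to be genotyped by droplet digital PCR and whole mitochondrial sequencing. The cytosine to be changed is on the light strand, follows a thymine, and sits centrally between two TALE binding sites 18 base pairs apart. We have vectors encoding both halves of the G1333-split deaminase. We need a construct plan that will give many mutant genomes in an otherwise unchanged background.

Put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. Mutant droplets count genomes descended from a deaminated strand, and the assembled enzyme prefers the strand opposite the one bound by its C-terminal half's TALE. That preference concerns DNA, so it should apply equally to transfer RNA genes, whereas arbitrary assignment risks favouring the wrong strand. Support is narrow, so test the swapped pair. Stray edits accumulate with editor abundance. If sequencing reveals them, a 3′ hammerhead ribozyme plus T2A linkage can restore roughly background levels, possibly costing some intended editing.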